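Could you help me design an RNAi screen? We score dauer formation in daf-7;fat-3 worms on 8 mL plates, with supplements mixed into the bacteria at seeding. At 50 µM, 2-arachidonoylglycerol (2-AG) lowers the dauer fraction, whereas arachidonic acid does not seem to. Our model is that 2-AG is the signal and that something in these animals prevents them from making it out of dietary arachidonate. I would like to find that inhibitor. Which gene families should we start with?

First test whether methyl arachidonate rescues, because there may be no inhibitor to find. Free arachidonic acid can give a false negative when added at seeding, so the contrast with 2-AG could simply reflect delivery. Fed the methyl ester, fat-3 mutants can make both 2-AG and anandamide. Better membrane passage is the suspected reason for the ester's success, but this has not been demonstrated.

1. Order the ester at high purity. Avoid substituting the sodium salt, which is likely to behave like the acid once buffered.
2. Make a 31.9 mg/mL solution in ethanol (100 mM) and freeze it under argon or nitrogen. This stock is convenient rather than optimized.
3. Work out the dose from the agar: 50 µM × 8 mL ÷ 100 mM gives 4 µL. Mix this into the bacteria at the last moment before seeding.
4. In the same session, prepare plates with vehicle, 50 µM free acid, 50 µM 2-AG, and 90 nM Δ7-dafachronic acid as a positive control. Equalize the solvent and fix cholesterol at 13 µM, since excess cholesterol can itself suppress dauers.
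5. Place 80–100 eggs or L1s on each plate, incubate at 20°C, and score at 72 hours. Repeat on separate days, as the effect may be partial.
6. Analyze washed worms for 2-AG and anandamide by LC-MS/MS. Support for the ester over the acid is narrow, so this direct check is worth the effort.

If the ester restores 2-AG and reduces dauers, conversion works and the screen loses its premise. Your next question would be whether 2-AG acts intact or merely delivers arachidonate, which the non-hydrolysable analogue noladin ether helps to answer. I would start choosing RNAi clones only if arachidonate demonstrably enters your worms and 2-AG still fails to appear.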